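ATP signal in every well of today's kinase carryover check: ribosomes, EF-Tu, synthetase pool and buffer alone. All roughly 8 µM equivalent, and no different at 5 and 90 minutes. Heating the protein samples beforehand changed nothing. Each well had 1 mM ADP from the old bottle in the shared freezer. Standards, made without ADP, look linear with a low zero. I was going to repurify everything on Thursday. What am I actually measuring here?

You're almost certainly measuring ATP already in the ADP. A reading of 8 µM is 0.8% of 1 mM, which is ordinary for an old bottle. Kinase activity would rise with time, should drop with heating and wouldn't appear in buffer alone. Your standards missed it because they lack ADP.

Hold off on Thursday's repurification. Read buffer with and without the ADP, plus a few dilutions, and the signal should track the ADP. Then get ultrapure ADP, or clean yours with hexokinase and glucose and remove the enzyme by ultrafiltration.

Repeat with ADP in the standards and a kinase spike as a positive control, since this background could hide slight carryover. If you're looking for NDK, include a phosphate donor such as GTP, because ADP alone mainly reports adenylate kinase.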